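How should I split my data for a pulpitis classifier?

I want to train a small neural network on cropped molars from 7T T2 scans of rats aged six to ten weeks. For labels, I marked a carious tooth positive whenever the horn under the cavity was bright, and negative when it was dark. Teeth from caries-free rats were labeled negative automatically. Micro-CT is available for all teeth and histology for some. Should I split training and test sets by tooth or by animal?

Best answer: These images arise from pulp whose horns are usually bright even in health. Advancing inflammation enlarges the bright region without detectably raising its peak, and severe inflammation at an exposure turns it locally dark. Your labels therefore put the same normal appearance in both classes and probably call the sickest teeth negative.

Relabel across adjacent slices, against age-matched sound teeth, as horn-only, spreading, or dark around a micro-CT-confirmed exposure. Horn-only cannot distinguish health from early pulpitis. Evidence for these categories is limited, so check them against your histology. Then split by animal.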